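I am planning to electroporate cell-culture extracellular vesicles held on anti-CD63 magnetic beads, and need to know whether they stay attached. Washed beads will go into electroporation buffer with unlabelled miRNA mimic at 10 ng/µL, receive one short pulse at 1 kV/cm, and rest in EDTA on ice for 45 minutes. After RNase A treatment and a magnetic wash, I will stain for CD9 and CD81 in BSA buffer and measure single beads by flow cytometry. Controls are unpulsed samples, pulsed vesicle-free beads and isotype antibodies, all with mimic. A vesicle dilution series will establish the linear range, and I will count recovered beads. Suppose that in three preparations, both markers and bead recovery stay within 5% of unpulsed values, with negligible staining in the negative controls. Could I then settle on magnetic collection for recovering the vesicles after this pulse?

You would be misled if vesicles came off while the beads stayed just as bright, so start with the ways that could happen. A saturated signal could hide substantial detachment, but your dilution series will show whether you are working where fewer vesicles give less fluorescence. Electroporation can also produce precipitates of electrode metal and nucleic acid, which might trap antibody. EDTA reduces that problem, and your pulsed vesicle-free beads and isotypes, all containing mimic, would expose it. The mimic itself is unlabelled and adds no signal.

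Flow cytometry only describes the beads that reach the instrument, so bright beads could conceal a poor yield if many had stuck in the cuvette or escaped the magnet. You are counting recovered beads, though. With both their number and their staining within 5% of unpulsed values, the pulse would be costing you roughly a tenth of the material at worst, apart from measurement error. Agreement between CD9 and CD81 also makes it unlikely that increased exposure of one epitope happened to cancel out a loss.

Could vesicles detach and bind again during the 45 minutes on ice? Some might, but they would then be collected by the magnet, which is what you need. You measure after the rest, the RNase treatment and the wash, so attachments weakened by the pulse have already had their chance to fail under your real handling. There is also little reason to expect one short pulse at this field to break the multiple antibody contacts holding a vesicle.

Surface markers cannot tell you whether the vesicles took up the mimic or kept their contents. Those questions belong to your loading experiment, and their answers are not needed to choose how to collect the beads.

So yes, with that result in three preparations, I would settle on magnetic collection and add no further controls. I would be confident that it recovers bead-bound vesicle material about as well after this pulse as without it, for the buffer and settings you tested.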